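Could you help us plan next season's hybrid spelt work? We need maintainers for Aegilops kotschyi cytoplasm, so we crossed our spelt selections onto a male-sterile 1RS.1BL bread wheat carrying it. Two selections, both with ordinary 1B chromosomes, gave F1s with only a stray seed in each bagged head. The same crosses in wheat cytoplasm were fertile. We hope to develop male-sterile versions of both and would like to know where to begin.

Begin by checking that they really maintain sterility. A working Rf(multi) can go unseen in the F1, even with fertile controls, and could resurface during conversion.

Cross each F1 as female to the bread wheat's 1RS.1BL maintainer. Select 1B + 1RS.1BL seedlings by markers, bag their heads, and grow a known single-dose restorer alongside. If both set about 2 seeds per spikelet, that spelt carries a restorer. If sterility holds, confirm it with more backcrosses and another tester. This advice rests on few wheats, so also check sterility in your spelt background.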